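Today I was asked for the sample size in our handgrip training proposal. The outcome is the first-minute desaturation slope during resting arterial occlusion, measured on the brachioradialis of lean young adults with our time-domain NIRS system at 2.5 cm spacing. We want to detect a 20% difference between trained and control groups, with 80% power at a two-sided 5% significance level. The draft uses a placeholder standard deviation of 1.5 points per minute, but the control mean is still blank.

The natural first move is to fill in about 11 points per minute from clinical oximetry or an oxygen consumption estimate, perhaps rounding upward because our probe can see deeper. But that rate suits a continuous-wave monitor. Reported slopes depend on the tissue sampled and the algorithm, and for a setup like ours I should start near 4.

That shrinks our 20% effect from 2.2 to 0.8 points per minute. Using n ≈ 16 × SD²/difference² per group, I get 16 × 2.25/0.64, or about 57 people. The borrowed slope would have suggested only 8 with the same standard deviation, leaving us badly underpowered.

The spread needs to come from our kind of instrument too, so 57 is provisional. Even the mean has a slim evidence base. I'll budget for a pilot on the same muscle, record fat thickness, confirm that the finger pulse vanishes, and fit the first 60 seconds. Then I'll recalculate with our own mean and standard deviation before we commit to recruitment.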